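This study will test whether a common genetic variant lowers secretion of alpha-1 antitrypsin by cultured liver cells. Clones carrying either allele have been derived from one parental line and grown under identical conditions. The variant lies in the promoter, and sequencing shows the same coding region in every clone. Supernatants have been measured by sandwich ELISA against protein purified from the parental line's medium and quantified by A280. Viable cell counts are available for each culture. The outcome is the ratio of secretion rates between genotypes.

All samples will be read against the single parental standard. Separate calibrators would be needed if the alleles produced different forms of the protein, because such forms can respond unequally after capture even when each antibody alone binds them equally well. Here the substitution is in the promoter. Both genotypes make the same polypeptide in the same cell background, which also supplied the standard, so a common curve is appropriate.

For each plate, we will fit a four-parameter logistic curve and interpolate the sample wells that fall within its working range. Samples outside that range, or failing the laboratory's usual duplicate precision limit, will be rerun. Concentrations will be multiplied by the dilution factor and medium volume, then divided by viable cell number and collection time.

Log secretion rates will be analysed in a mixed model, with genotype and plate as fixed effects and clone as a random effect. We will report the geometric mean ratio with its 95% confidence interval. A difference between genotypes will be interpreted as a difference in the amount of protein secreted.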